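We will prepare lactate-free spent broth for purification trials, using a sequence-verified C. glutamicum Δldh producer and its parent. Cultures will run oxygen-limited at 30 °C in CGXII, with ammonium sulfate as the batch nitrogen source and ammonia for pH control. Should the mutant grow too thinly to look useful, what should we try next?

A stray mutation is the usual worry, but sequencing has addressed that. The concern is a lean medium, because organisms short of a supporting ingredient can look incapable. Fly larvae leave food containing Erwinia bacteria on nutrient agar but stay on plain agar, probably because the bacteria need nutrients to make their repellent. Your mutant makes less acid and so receives less ammonia, and you might abandon a good broth source as redox-limited.

Urea can restore this mutant's roughly halved growth to about the parent's, although the mechanism is unproven.

1. Run both strains in replicate, with and without 5 g/L filter-sterilised urea, at fixed agitation and aeration.
2. Have acid ready for an early pH rise.
3. Shortlist by product per dry biomass, checking absolute titre too.
4. Once growth recovers, compare both in fed-batch in the same medium before choosing.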